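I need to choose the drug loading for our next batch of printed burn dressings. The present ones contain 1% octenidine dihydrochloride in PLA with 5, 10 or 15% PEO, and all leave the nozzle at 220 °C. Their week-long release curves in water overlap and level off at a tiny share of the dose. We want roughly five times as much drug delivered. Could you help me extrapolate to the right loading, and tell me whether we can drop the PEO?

Those curves cannot support either decision yet. Your nozzle temperature can turn octenidine into a poorly water-soluble but still active form. The shared plateau may therefore reflect the water, hiding large differences between blends.

Heat drug powder as in your process, then determine its solubility at 37 °C in water and in 2 wt% Tween 20. The effect is not widely documented, so check unheated powder too.

Repeat the release test at 37 °C in the Tween solution, using 20 mL or three times the load divided by heated-drug solubility, whichever is greater. Run water and simulated wound fluid beside it. Quantify at 280 nm with matching standards and drug-free prints, correct for withdrawn samples, and extract what remains.

If Tween frees most of the dose, the medium was limiting, and extra drug may achieve little. If release stays low and extraction recovers the drug, the polymer is retaining it. Keep the PEO if it improves release.

Choose the loading from wound-fluid results and antibacterial testing, because Tween probably overestimates delivery. Your present dressings may already be active enough.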